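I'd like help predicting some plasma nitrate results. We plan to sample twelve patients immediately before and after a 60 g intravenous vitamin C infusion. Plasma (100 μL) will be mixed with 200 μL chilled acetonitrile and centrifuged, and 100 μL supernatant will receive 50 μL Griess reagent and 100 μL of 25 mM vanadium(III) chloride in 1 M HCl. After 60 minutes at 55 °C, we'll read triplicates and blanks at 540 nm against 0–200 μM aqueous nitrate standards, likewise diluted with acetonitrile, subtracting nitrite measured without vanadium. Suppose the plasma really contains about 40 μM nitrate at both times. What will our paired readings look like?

Your standards lack plasma, so the question is what survives precipitation. Ordinary plasma constituents may shift recovery modestly, and similarly at both times. Ascorbate is different, because 60 g intravenously raises it from roughly 50 μM to roughly 10–20 mM, and much of it will remain in the acetonitrile supernatant. After your dilutions, the reaction will contain roughly 1–3 mM ascorbate against about 5 μM nitrate, an excess of several hundredfold.

Vanadium converts nitrate to nitrite, which must then form a diazonium salt to give colour. In acid, ascorbate reduces nitrite to nitric oxide and also destroys the diazonium intermediate. Subtracting the reading without vanadium cannot restore that lost colour. You would need to remove the ascorbate, for example with ascorbate oxidase before precipitation, and confirm recovery of nitrate spiked into post-infusion plasma, or else use ion chromatography.

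As planned, expect pre-infusion readings reasonably near 40 μM and post-infusion readings much lower, possibly near the blank, giving a consistent apparent fall although nitrate has not changed.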